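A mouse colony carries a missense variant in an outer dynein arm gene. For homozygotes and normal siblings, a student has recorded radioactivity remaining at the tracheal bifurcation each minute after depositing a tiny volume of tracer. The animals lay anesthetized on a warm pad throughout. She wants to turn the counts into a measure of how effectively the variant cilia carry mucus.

Counts fall as mucus leaves the deposit site, propelled by cilia and by exhalation. With counts N(t), percent cleared is P(t) = 100 × [1 − N(t)/N(0)]. Call its initial slope S, scaled so that healthy breathing mice have S = 1.

Breathing without ciliary motion gives roughly S = 0.8. If the mechanisms added, cilia alone would give 0.2. Yet cilia alone give nearly 1. The mechanisms thus largely substitute for each other, which rules out subtraction.

It follows that total immotility lowers S by only about a fifth during breathing, but by nearly everything without breathing. The student should measure in that second condition.

She should confirm death after ketamine/xylazine overdose and immediately deposit about 150 nL of tracer, keeping each mouse horizontal at 37°C. Imaging begins within 30 seconds and lasts 15 minutes. Fitting P(t) over approximately five minutes then yields retained transport as 100 × S(variant)/S(sibling), with both measured after death.

These premises may not hold in every laboratory. She can test them by checking that death largely spares normal clearance and abolishes it in a known immotile line.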